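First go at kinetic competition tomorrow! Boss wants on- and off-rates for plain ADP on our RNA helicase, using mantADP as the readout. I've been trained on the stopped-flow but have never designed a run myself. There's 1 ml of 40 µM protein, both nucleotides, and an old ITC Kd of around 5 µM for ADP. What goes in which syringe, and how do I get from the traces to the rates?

Put protein in one syringe and mantADP plus varying ADP in the other, with identical magnesium-containing buffer and a fixed temperature. All concentrations below are after mixing, so load double.

Calibrate the probe first. Mix 0.25 µM protein with about 2.5, 5, 10, 20 and 40 µM mantADP, exciting at 280 to 295 nm through tryptophan (or 360 nm directly) with a 400 nm long-pass filter. Average five shots each. Observed rate against concentration gives the on-rate as slope and off-rate as intercept. Confirm the latter by chasing preformed complex with 1 mM ADP.

Then hold mantADP at 5 to 10 µM and include 0, 2.5, 5, 10, 25 and 50 µM ADP. Record on a logarithmic timebase for about ten seconds. An overshoot means ADP leaves more slowly than mantADP, while a slow second rise seen only with ADP means it leaves faster.

Fit all traces globally to two competing reversible reactions in KinTek Explorer or DynaFit, fixing your probe constants. If the zero-ADP trace also has a slow rise, add a step for it (slow conversion of non-binding protein is one possibility), or the fit will mistake it for ADP release. Off-rate divided by on-rate should land near 5 µM. If ADP equilibrates too quickly, you will get only its Kd, so cool to 10 °C and repeat both series. Cross-check by chasing protein preloaded with ADP with increasing mantADP, where the limiting rate is the ADP off-rate.

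Your stock makes 80 ml of syringe solution, so there is plenty for practice shots.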